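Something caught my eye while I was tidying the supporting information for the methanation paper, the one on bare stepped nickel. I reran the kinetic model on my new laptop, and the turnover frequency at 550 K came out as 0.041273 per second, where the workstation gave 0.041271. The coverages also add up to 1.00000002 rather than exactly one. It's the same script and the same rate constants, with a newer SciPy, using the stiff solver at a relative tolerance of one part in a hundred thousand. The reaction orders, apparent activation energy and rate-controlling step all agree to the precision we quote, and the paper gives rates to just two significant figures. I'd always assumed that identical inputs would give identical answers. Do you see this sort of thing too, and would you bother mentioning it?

This is entirely normal, and I wouldn't mention the discrepancy. Your rates differ by about five parts in a hundred thousand, and both round to 0.041 per second.

Identical inputs only guarantee identical answers when the arithmetic is also identical. A different SciPy, linear algebra library or processor can change the rounding, which nudges an adaptive solver into different steps. The tolerance controls the estimated local error in the coverages, so a derived rate can easily differ by several times that figure. The coverage sum is off by only two parts in a hundred million, which is also harmless.

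Keep the numbers you have, and list the Python, NumPy and SciPy versions, the solver and its tolerances in the supporting information. If you share the script, include an environment file, then carry on with the submission.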